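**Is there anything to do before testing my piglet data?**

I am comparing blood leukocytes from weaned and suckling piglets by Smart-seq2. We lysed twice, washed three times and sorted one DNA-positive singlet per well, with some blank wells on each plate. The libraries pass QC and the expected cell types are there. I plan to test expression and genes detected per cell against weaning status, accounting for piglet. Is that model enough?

**Best answer:** Give every well a haemoglobin score and put it in both models as a covariate. Your gate confirms a nucleus, but it can miss a small red cell or reticulocyte in the same drop. Some survive repeated lysis, and the leukocyte's genes carry the mixed well through QC. Globin then uses up reads, distorting both expression and gene detection. If carryover differs between your groups, it can look like a weaning effect.

Plan for this to be common. With mouse blood, something like four wells in ten can be affected, and globin may rival the most abundant genes in the worst ones. That figure has slender support and may not transfer to pigs, so find your own as follows.

First, identify the adult alpha- and beta-globin genes in your pig annotation. For each well, take log(normalised counts per million + 1) for each gene and average the values. Save globin's fraction of total counts too.

Next, make histograms of the score and the individual genes. A near-zero peak plus higher peaks, with the genes rising together, points to co-sorted cells. A uniform level that also appears in your blanks points to ambient RNA.

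Place tier boundaries in the dips between your peaks, or leave the score continuous if there are none. Code tiers as a factor, because a higher tier could mean a less mature red cell instead of an additional one.

Resist deleting the positives, which could remove a large part of your experiment. Any well with a convincing leukocyte identity and enough non-globin reads stays. Within each cell type, fit weaning status plus tier, still accounting for piglet.

Finally, cross-tabulate tier against piglet, plate and group. Make sure clusters are not simply tiers, and repeat the key tests in globin-free wells. How much adjustment helps is not established, so compare results with and without it.

Before another large sort, you could pilot an erythroid exclusion stain validated for pigs.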